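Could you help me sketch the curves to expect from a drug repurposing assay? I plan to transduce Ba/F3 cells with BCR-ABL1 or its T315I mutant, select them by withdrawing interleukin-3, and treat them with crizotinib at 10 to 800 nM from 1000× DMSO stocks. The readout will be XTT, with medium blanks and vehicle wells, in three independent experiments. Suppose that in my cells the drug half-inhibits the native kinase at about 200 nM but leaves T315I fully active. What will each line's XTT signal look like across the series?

Let's start with how much kinase activity remains. With simple inhibition and a 200 nM midpoint, we have roughly 95% at 10 nM, 67% at 100 nM, 33% at 400 nM and 20% at 800 nM. Without interleukin-3, both lines depend on that kinase, so native cells should slow and eventually die while T315I cells keep their growth signal.

Could the drug run out? A 100 µL well at 200 nM holds 20 pmol, whereas 10,000 cells with roughly 100,000 kinase molecules each hold about 0.002 pmol. Binding to the target is negligible, and serum binding is already reflected in your cellular midpoint.

Could the readout saturate? With doubling every 12 to 20 hours, we get roughly 12- to 60-fold growth over three days. Crowded vehicle wells would hide partial inhibition, so we seed a few thousand cells and read within XTT's linear range.

Could crizotinib hurt T315I cells through other targets? Its general toxicity in Ba/F3 cells typically becomes substantial at roughly 1 to 3 µM. That is close enough to dent the 800 nM point, but it would need to be several times more potent to erase the difference between the lines. Parental cells grown with interleukin-3 would help identify such a dip. DMSO at 0.1% should do little.

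So we draw the native line near 100% of vehicle at 10 nM, falling through half signal in the low hundreds of nanomolar, and reaching a small fraction of vehicle at 800 nM, perhaps without a clear bottom plateau. Its midpoint need not be exactly 200 nM, because spare signalling pushes it up while compounded growth differences pull it down. We draw T315I essentially flat near 100%, with a possible sag at the top dose.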